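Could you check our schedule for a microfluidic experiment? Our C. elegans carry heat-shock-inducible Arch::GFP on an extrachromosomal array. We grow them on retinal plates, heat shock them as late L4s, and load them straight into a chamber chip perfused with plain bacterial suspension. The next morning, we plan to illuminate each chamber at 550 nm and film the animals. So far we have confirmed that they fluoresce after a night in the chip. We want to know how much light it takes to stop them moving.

Move the chip loading to 24 hours after heat shock, and keep the worms on retinal until then. Arch needs all-trans-retinal (ATR) while the protein is present. Free ATR seems to run short within about 6 hours of withdrawal, but induced Arch takes about 12 hours to become fully effective. Your schedule would probably give fluorescent worms and essentially no paralysis. Once loaded with ATR, however, Arch can work for at least a day without more.

1. Seed plates with bacteria containing 500 µM ATR.
2. Heat shock late L4 larvae at 37°C for 30 minutes.
3. Let them recover on ATR plates at 20°C in the dark for 24 hours. Any earlier transfer needs its own pilot, and a few hours of recovery will not be enough.
4. Load the chip and test promptly. Most of the response is gone by three days after induction.
5. Calculate the intensity at 550 nm as power divided by illuminated area, and run a series. Expect about half the worms to stop at roughly 2–5 mW/mm² and nearly all at 11–16 mW/mm², but establish the values for your chip.
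6. Include a group fed ATR continuously and a group never given it. Your chip animals should resemble the first.
7. If fluorescent worms do not respond, feed them ATR for 3 hours and retest. A restored response points to missing cofactor. Choosing brighter animals will not help, because Arch::GFP is similarly bright without ATR.

Worms already induced without ATR can still be used. Give them ATR at 24 hours and wait at least 3 hours.

These timings rest on limited evidence, and depletion is inferred from behavior, so confirm them with your controls, especially if the chip runs at another temperature. Remember also that a moving worm may still be weakly silenced.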